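When a comparison samples different parts of something on different occasions, it can report a change that the whole never underwent.

In growing minipigs, an opening in the skull gradually frames different cortex as the bone remodels and the brain tilts. Labelled sites near the outer edge end up hidden, which looks like lost expression unless they were mapped against blood vessels.

On strips that separate blood, the plasma next to the red cells yields extra protein, for unknown reasons. Cutting one sample there and another further along creates an apparent difference, even with identical blood. Both methods need a fixed frame.

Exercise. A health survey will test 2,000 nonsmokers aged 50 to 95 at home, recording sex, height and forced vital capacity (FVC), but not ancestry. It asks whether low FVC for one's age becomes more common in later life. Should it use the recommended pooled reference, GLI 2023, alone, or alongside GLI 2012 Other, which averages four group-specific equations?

Solution. Comparing ages means comparing different portions of the reference sample, and a fitted curve is pulled toward the members prevailing in each. Age acts like the moving opening, while Europeans, with the largest volumes, resemble the protein-rich band. They dominate the oldest data, so the standard may become harder to meet, and the survey could mistake this for spreading disease.

GLI 2023 assigns one weight per group and sex regardless of age, and its curve probably incorporates the resulting change in mix. It is not confined to the earlier range: at average height, predicted FVC exceeds even the 2012 European value after about 78 in women and 91 in men, reducing percent predicted. Use both references. GLI 2012 Other needs no ancestry assignment and retains the groups' shared trajectory. Tabulate low results by age and sex under each. If the rise appears only with GLI 2023, report it as dependent on the reference, since data in the very old are sparse for both.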